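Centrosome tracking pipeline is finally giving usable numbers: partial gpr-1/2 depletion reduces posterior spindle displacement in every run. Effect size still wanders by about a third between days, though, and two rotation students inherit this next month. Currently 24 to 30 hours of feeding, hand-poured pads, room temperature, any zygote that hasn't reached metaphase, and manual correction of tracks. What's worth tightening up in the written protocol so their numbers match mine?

Tighten the RNAi and temperature first, because partial depletion is sensitive to both, and a six-hour feeding window probably explains much of your spread. Pick one duration, say 27 hours plus or minus one, counted to dissection, and stagger the transfers to cover a long session. Start with mid-L4s and feed in a 20°C incubator. Specify fresh bacterial cultures, IPTG concentration (1 mM is usual), induction time and plates under a week old. If depletion still varies, try feeding for 40 to 48 hours with bacteria diluted in empty-vector culture, titrated to match your present effect.

Hold imaging temperature within a degree of a set value and record it beside the slide, since spindle dynamics depend on it. Cast 2% agarose pads between tape spacers, and fix the buffer volume and coverslip size so compression is consistent.

Accepting any zygote before metaphase should be fine for final spindle position, but for displacement or speed, start recording before nuclear envelope breakdown and align to that. Define the endpoint explicitly, express positions as a percentage of embryo length, and lock the frame interval and tracking settings. Write down when to correct a track and when to exclude an embryo, with example screenshots. Corrections should be made blind to treatment, with the raw tracks saved.

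Require empty-vector controls in every session, aiming for eight to ten embryos per condition, and calculate the effect within each day. Your existing data can show where to concentrate: wandering controls suggest temperature or mounting, while steady controls with wandering RNAi values suggest feeding. With few embryos per day, a third could also be largely sampling noise, so compare it with your standard errors. If scatter persists, check whether it tracks stage at mounting, since compression during polarization may make weakly polarizing zygotes more variable. That is a long shot here because GPR-1/2 acts downstream of polarity, but if early-mounted embryos differ, accept only those at pronuclear migration or later when the coverslip goes on, controls included.

Before you hand over, have both students analyze the same ten of your movies blind, then run one experiment alongside you. That separates analysis differences from bench differences and gives you a realistic acceptance range to put in the protocol.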